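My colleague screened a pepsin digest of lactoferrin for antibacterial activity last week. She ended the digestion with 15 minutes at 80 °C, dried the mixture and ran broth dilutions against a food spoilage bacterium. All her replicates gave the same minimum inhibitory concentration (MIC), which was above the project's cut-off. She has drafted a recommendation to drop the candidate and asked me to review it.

Rejection is premature, because the heating could have made this digest as much as twentyfold weaker. Her replicates cannot expose that loss, since all were heated. Lactoferricin withstands heat, but the mixture's activity may rest on other components. She should split a fresh digest, heat half, and stop the remainder by slowly adding 1 M NaOH to a stable pH of 8.0. After matching pH and salt, she should divide the heated MIC by the unheated MIC. Evidence across organisms is thin, but ratios of at least four from independent digests would suggest real loss. The unheated result should decide the candidate's fate.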